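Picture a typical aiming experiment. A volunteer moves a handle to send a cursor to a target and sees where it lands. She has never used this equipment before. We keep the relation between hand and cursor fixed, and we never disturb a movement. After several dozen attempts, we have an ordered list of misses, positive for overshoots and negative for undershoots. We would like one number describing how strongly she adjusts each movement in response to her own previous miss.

The conventional answer is to regress the change in error on the current error, e[t+1] − e[t] = b0 + b1·e[t], and call −b1 the adaptation rate. But which trials belong in that regression?

At first, she is discovering how far the cursor travels when her hand moves. Those misses are large and fall on the same side, so they dominate the fit and drag the rate down. Use every trial, and your answer depends on how bad her first guess was. A constant-rate state-space model will not automatically rescue you, because the same large errors drive it.

So find her steady state first, working from the end. Fit an intercept-only robust regression, with bisquare weights, to her last ten signed errors. That gives you a robust mean. Write down the width of its 95% confidence interval, which for n trials is 2·t(0.975, n−1) times the standard error. Add one earlier trial, refit, and continue until you reach the first. Stable trials tend to narrow the interval, while learning trials widen it, so keep the window where it is narrowest. Inside that window, run the error-change regression robustly, with an intercept. Report −b1, its confidence interval and the trials used. Then find a fresh window for the next volunteer.

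Now plot the errors, because you will get a window even from someone who never settled. They should be flat and near zero within it. Distrust a very short window. Support for this rule comes mainly from simulations, so check that starting somewhat later gives a similar rate.

Remember, too, that the rate is roughly one minus the lag-one autocorrelation. Independent noise scores one without any correction, so treat it as an index and compare it with shuffled errors from the window. Finally, if a block contains catch-trial perturbations, learning keeps restarting. There you regress the next error on perturbation size, which measures a different quantity.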